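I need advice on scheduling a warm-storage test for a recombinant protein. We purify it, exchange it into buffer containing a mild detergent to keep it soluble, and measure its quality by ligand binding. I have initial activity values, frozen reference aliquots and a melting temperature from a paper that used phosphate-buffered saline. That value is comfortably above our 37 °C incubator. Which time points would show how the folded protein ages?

Your melting temperature comes from a buffer without detergent, while your samples contain one. Allowing a few degrees may not cover the difference. The scaffolded, trimeric wild-type SARS-CoV-2 receptor-binding domain, for instance, melts around 49 °C without detergent and around 37 °C in 0.75% CHAPS. It needs a hold near 25 °C, and your incubator would leave it half unfolded.

That drop is not firmly attributable to CHAPS alone, and experience across proteins is inconsistent even in direction. Find out what yours does before choosing time points.

1. Prepare the final formulation and a detergent-free counterpart.
2. Heat both from 20 to 95 °C while collecting tryptophan emission spectra.
3. Follow the barycentric mean wavelength, marking where the first transition starts and where it is steepest.
4. Age the samples 10–12 °C below the formulation's steepest point, going cooler if unfolding has already started there.
5. Assay on days 0, 1, 3 and 7 beside a −70 °C aliquot.

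Treat rapid loss as a warning of overheating. Good binding alone is inconclusive, since cooled samples can refold.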